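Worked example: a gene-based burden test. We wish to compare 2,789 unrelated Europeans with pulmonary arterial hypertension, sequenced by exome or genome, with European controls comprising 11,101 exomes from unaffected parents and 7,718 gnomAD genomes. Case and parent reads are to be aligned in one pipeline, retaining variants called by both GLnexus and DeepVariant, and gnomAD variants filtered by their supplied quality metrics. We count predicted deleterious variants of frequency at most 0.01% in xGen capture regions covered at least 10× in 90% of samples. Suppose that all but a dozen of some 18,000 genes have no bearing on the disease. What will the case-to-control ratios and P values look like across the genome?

For a gene unrelated to disease, cases and controls should carry qualifying variants at the same rate per person. Cases make up about 13% of the 21,608 participants, so they should contribute about 13% of its variants.

The main concern is unequal detection, since exomes and genomes differ in coverage and gnomAD is filtered separately. However, restricting analysis to well-covered capture regions removes most of the coverage difference, while shared processing and agreement between callers limit artefacts in cases and parents. The remaining mismatch chiefly affects gnomAD, which supplies 41% of controls. An illustrative 5% detection deficit there would raise ratios by only about 2%. A gene with 20 expected case variants has sampling noise of roughly 24%, and would need more than a doubling to reach exome-wide significance. Such a discrepancy is plausible at an occasional difficult locus, but unlikely across the genome. Rare synonymous variants provide a direct check.

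Ancestry differences could also shift rare-variant counts, but restriction to Europeans should leave effects similarly small relative to the noise in each gene.

The per-person ratios should therefore centre near one, scattering widely for genes with few variants. P values should be approximately uniform, though discrete and conservative at low counts, with a quantile plot close to the diagonal. Up to roughly 900 genes will fall below 0.05 by chance, but probably no null gene will pass 2.8 × 10⁻⁶. Only those disease genes with sufficient carriers and effect sizes, such as BMPR2, will stand clear.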